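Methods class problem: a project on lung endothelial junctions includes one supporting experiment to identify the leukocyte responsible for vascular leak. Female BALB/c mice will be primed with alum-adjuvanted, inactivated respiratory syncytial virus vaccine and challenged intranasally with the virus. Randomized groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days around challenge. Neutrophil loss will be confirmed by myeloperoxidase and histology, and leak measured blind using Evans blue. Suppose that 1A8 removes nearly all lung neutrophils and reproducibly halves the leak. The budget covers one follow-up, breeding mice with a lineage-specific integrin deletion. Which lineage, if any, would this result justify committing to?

The tempting choice is neutrophils, but breeding is the only follow-up, so I need to know that the effect belongs to them. Randomization, blinding and reproducibility make chance or observer bias unlikely. The isotype controls for giving rat IgG, and near-complete depletion answers the worry about neutrophil rebound. I also know that 1A8 avoids the Ly6C cross-reactivity of anti-Gr-1, so direct monocyte depletion is a minor concern.

The model matters, though. Alum-adjuvanted inactivated RSV followed by challenge in BALB/c mice gives a strongly type 2 response, typically with abundant lung eosinophils. Ly6G is treated as neutrophil-specific on the strength of other settings, and my recollection is that a subset of mouse eosinophils expresses it under IL-5-rich, allergic conditions. I am not sure how large that subset would be here, or how efficiently 1A8 would remove it. Still, repeated dosing around challenge would expose those cells just as they are recruited, and eosinophils can themselves increase vascular permeability.

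Would the planned checks catch this? Showing that neutrophils have gone does not show that other cells remain. Myeloperoxidase cannot settle it, particularly as common activity assays also detect eosinophil peroxidase. Histology could, but only if eosinophils are deliberately counted. Halving the leak is therefore compatible with losing neutrophils, losing some eosinophils, or both. If eosinophils were responsible, a neutrophil-specific integrin deletion could consume the budget and yield an uninterpretable negative.

The tissue needed to address this will already exist. I would stain spare sections from both groups for major basic protein and count eosinophils blind, which costs very little compared with breeding. Preserved eosinophil numbers would make neutrophils a reasonable commitment, as contributors to about half the leak. A fall would leave the lineage unresolved, since it could reflect either direct depletion or neutrophil-dependent recruitment.

On the stated result alone, I would commit to neither lineage. The risk of misattribution is real enough in this model to hold the breeding until those sections are counted.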